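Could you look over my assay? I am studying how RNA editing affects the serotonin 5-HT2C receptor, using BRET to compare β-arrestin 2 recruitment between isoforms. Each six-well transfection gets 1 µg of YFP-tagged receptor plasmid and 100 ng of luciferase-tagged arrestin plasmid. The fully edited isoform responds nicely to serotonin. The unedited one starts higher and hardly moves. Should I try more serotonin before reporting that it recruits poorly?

Cut the receptor plasmid first, going all the way down to 1 ng. Unedited 5-HT2C has strong constitutive activity, so at 1 µg it may be holding most of your arrestin already. Extra serotonin cannot fix that.

For each isoform, keep your 100 ng of arrestin plasmid and try 1,000, 300, 100, 30, 10, 3 and 1 ng of receptor, topped up with empty vector. Split each batch among vehicle, saturating serotonin and an inverse agonist such as SB 206553. Work out the acceptor-to-donor emission ratios and subtract vehicle to get each drug's effect. Compare vehicle with donor-only cells to judge the baseline.

Where the baseline is high, serotonin does little and the inverse agonist pulls the signal down, you still have too much receptor. Run serotonin curves at the dose giving the best consistent rise, probably a low one. Check along the way that donor counts hold steady and the baseline drops.

I am extrapolating from tagged P2Y1 in HEK293T cells, so let each isoform's own series decide the amount.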